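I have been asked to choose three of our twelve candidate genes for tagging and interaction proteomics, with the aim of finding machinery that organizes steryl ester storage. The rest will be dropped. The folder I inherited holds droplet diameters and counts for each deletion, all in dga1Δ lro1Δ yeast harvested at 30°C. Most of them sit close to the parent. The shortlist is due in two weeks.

I can't discard genes on these numbers. At 30°C this background has such sparse, small droplets that I might reject seipin itself. First I'll regrow everything at 37°C for 24 hours in inositol-free synthetic glucose medium, to raise steryl ester levels and droplet counts. I'll run triplicates, add sei1Δ, keep a 30°C set, and check growth and survival. Once the parent gains droplets and sei1Δ looks clearly wrong, I'll rank candidates by their entire size distributions. Other genes may respond differently from seipin, so the negatives stay provisional.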